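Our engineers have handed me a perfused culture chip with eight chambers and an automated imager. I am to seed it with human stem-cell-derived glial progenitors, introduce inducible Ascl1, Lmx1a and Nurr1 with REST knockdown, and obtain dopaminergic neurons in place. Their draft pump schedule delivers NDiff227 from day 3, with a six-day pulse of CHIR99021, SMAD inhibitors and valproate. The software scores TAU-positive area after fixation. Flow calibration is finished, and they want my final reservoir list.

The cells are still glial progenitors, however the liquid reaches them, so the reservoirs need changing. This cocktail helps fibroblasts, but here even an early pulse lowers the yield of tyrosine hydroxylase (TH)-positive neurons. NDiff227 is a second handicap. The imager would miss both, because TAU can look normal when TH is scarce.

The first reservoir will hold glial medium with 2 µg/mL doxycycline, starting a day after transduction. The second takes over on day 3 with Neurobasal, B27, the same doxycycline, 0.5 mM dibutyryl-cAMP, 2 µM LM22A-4, 10 ng/mL NT-3 and 2 ng/mL GDNF. I am deleting the pulse altogether.

At day 14, the software must report TH cells per chamber and their share of TAU-positive neurons. Spare chambers will get DDC, GFAP and Ki67 stains, since leftover glia will keep multiplying.

I hope for about an order of magnitude more TH conversion, but the evidence is limited and may not transfer exactly to perfusion. Running the draft schedule beside mine with several independent cell batches will tell me.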